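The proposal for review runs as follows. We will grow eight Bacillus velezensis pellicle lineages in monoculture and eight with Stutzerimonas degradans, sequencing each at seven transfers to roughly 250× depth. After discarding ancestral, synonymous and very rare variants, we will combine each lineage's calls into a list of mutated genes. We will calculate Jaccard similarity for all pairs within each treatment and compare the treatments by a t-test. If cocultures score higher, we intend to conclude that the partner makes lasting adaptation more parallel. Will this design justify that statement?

Most people would start as this plan does, by pooling the time points and trusting a frequency cutoff to remove unimportant variants. That is not enough here. Even after a 5% cumulative cutoff, mutations detected at only one time point can decide the result in these pellicles. Removing them raises similarity in both treatments, and the monoculture deficit is no longer significant.

In J = |A∩B| / |A∪B|, a gene hit transiently in only one lineage adds to the denominator alone. Such genes probably form a larger part of monoculture lists, though a real difference may remain and be harder to detect in smaller sets. I recommend these revisions.

1. Keep the ancestral and synonymous filters, and set the cutoff at 5% cumulative frequency within each lineage. Then make the essential change, which is to build two lists per lineage. One uses all remaining mutations, and the other uses those detected at two or more transfers, whether fixed or fluctuating.
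2. Calculate the treatment gap in mean J for each version. Replace the t-test with permutation of treatment labels among whole lineages, because pairs with a lineage in common are not independent.
3. Record each lineage's proportion of transient-only genes and how many appear in other replicates. Check these against treatment, depth and sequencing batch.
4. Repeat the persistent analysis with high-frequency mutations first detected at the last transfer restored, since they could not have appeared twice.

Judge the outcome by the size of the gap. Shrinkage towards zero shows dependence on transients, and a larger unshared fraction in monocultures would point to dilution. A similar gap without significance suggests lost precision and does not show equal parallelism. A gap that holds means transients are not the sole cause.

Attribute any difference to the complete coculture setup, which brings mixed DNA and mapping to two genomes along with the partner. Publish both versions, and claim more parallel lasting change only if the persistent lists support it.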